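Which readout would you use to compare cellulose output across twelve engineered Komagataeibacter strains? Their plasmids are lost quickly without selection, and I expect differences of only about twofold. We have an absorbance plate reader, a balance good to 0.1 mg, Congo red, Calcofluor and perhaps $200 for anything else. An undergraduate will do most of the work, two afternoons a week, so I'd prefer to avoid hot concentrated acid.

I'd weigh washed, dried pellicles, which is cheap and readily resolves twofold differences. Congo red binds pellicles unevenly, and Calcofluor needs a fluorescence reader.

Grow four 10 mL static cultures per strain, including an empty-vector control, in loosely capped 50 mL tubes of Hestrin-Schramm medium with antibiotic. Match the inocula and allow seven days at 30 °C.

Wash pellicles in 0.1 M NaOH at 80 °C for an hour, repeating until white, then soak in water until neutral. Dry on preweighed baking paper at 60 °C to constant weight and report mg per mL. If pellicles weigh under 5 mg, use larger, wider cultures. Repeat in a second week.

Spend the money on cellulase to release cells for matching inocula (wash it out afterwards) and for checking plasmid retention by plating spare cultures with and without antibiotic.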